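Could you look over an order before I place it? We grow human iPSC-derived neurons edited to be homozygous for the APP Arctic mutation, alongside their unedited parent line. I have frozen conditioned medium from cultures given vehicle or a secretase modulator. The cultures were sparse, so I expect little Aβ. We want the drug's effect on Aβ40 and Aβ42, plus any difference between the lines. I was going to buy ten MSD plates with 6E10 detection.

The usual approach is to pick 6E10 because the Arctic change sits inside the 4G8 epitope, but that treats one influence on binding as a verdict on the whole assay. Background, accessibility and truncated peptides also affect what a kit detects. For young homozygous Arctic mouse brain, 4G8 is actually the suggested first choice, although support is slim and may not carry over to medium.

Before ordering ten plates, get one of each kind. Pool some Arctic medium, make twofold dilutions starting from neat, and load the same series on both. Include unconditioned medium as a blank, match the medium in your standards, and spike some aliquots. Buy whichever kit quantifies the most dilute medium while retaining linearity and recovery, assessing each peptide on its own. Synthetic standards alone will not settle this.

Then express drug effects as treated divided by vehicle within each line, where a constant under-reading should cancel, and give Aβ42/Aβ40 too. To compare concentrations across lines, calibrate each against its matching synthetic peptides. Otherwise, weaker binding could pass for lower secretion.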